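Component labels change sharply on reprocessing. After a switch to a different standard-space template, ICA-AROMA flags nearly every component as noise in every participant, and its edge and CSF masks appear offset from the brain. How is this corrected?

Run AROMA in the space it was built for. Its edge, CSF and out-of-brain masks are fixed in FSL's 2 mm MNI152 template (MNI152NLin6Asym). With another template they cover the wrong tissue, and a CSF fraction above 10% alone labels a component as noise.

For standalone AROMA, supply native-space data with -affmat and -warp recomputed for FSL's template. If you omit these, it assumes the input is already in that space. With fMRIPrep, request MNI152NLin6Asym:res-2 and use fMRIPost-AROMA for recent versions. Use a fresh output directory so old transforms aren't reused.

You can keep the new template for analysis. Either warp the denoised data into it, or apply the corrected noise labels and mixing matrix to the same run in the new space with fsl_regfilt. Simply reslicing the masks won't fix the anatomical mismatch.

Test one participant first, overlaying the masks on the registered mean functional. The CSF mask should sit in the ventricles, and clear visual and default mode components should survive. If an offset remains, check the transforms and compare qform and sform using fslhd.

If your population registers poorly to adult MNI, as infants do, build masks for your own template and check the labels by hand, or train FIX.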